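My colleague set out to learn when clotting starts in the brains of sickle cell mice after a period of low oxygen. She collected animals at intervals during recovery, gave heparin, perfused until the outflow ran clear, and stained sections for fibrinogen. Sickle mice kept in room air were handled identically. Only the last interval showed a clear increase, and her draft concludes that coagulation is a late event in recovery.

The data support late stable deposition, but they leave the start of coagulation open. Heparin inhibits clotting, and anything drifting or weakly attached probably left in the outflow. Identical handling does not rescue the conclusion, since a brain emptied of loose coagula looks like one that never had any.

I recommend repeating the early intervals in living, unheparinised animals, including room-air controls. With fluorescent fibrinogen marking aggregates and Evans blue marking plasma, she should examine four to six sites through thinned skull by two-photon microscopy. Recordings of 15–45 minutes will let her distinguish passing coagula from stationary blockages. Stalled flow alone should be logged separately, because sickled cells can also obstruct vessels. Each mouse counts as one replicate.

She should then perfuse and section the same brains. Washout is only a likely explanation, and clot turnover or small groups could also hide an early rise. Finding coagula in life but none on slides would show that histology misses that stage. The revised draft should date both stages and restrict the live findings to superficial cortex.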